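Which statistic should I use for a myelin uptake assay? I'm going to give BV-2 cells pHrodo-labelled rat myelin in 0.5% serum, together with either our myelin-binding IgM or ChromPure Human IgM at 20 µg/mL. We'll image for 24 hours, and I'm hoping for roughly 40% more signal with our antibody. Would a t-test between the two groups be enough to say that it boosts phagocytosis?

Each well's fluorescence comes from the myelin that the cells would ingest and acidify anyway, modified by whatever you add. Your control is one of those additions, and under these conditions ChromPure Human IgM can pull the signal below vehicle. If it took away 30%, an antibody that did nothing would score 1/0.7, or about 1.4-fold. That is the entire gain you hope for, and no test between those two groups could reveal the problem.

Add wells containing cells, myelin and matched buffer to every plate. Subtract background and take the area under each curve. Within each of at least three independent experiments, calculate antibody/vehicle, antibody/control and control/vehicle. Compute confidence intervals on the logs of those ratios, then convert back.

The first ratio tells you about stimulation, the second about specificity, and the third about how far the control moved the baseline. Report them all, and say that your IgM boosts uptake only if the antibody/vehicle interval lies above 1.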